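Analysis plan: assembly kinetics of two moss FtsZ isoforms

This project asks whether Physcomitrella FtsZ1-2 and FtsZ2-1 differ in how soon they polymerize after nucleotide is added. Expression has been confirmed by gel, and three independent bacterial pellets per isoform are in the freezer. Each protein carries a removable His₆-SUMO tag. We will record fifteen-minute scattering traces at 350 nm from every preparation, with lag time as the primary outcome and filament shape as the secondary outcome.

All reactions should use sodium-free 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, adjusted with KOH. Neutral buffers borrowed from Arabidopsis work or modelled on the stroma aggregate both isoforms, making lag times uninterpretable. We will not lower pH or add potassium to hurry slow reactions, because either causes precipitation.

Purification will use 25 mM glycine pH 9.5, 100 mM KCl, 1 mM MgCl₂ and 5% glycerol, supplemented with 0.5 mM GDP for tag removal. Because solubility is sparsely documented, we will centrifuge each preparation in assay buffer and measure soluble recovery.

Reactions will contain 7.5 µM protein at 25 °C and receive 5 mM GTP. After subtracting controls lacking GTP, we will define lag as the time at which the steepest tangent meets the baseline. Each preparation counts as one replicate.

Traces will qualify only if electron microscopy shows GTP-dependent filaments. We expect straight bundles from FtsZ1-2 and thinner, mostly curved filaments from FtsZ2-1. Conclusions will be restricted to this buffer, which is neither physiological nor a proven optimum.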